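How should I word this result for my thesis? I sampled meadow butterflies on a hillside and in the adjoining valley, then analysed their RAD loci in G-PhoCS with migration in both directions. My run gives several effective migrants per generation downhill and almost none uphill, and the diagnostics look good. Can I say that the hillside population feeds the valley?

Not yet. With Nm above roughly 1 in either direction, simply changing the seed can alter both estimates or flip them, however good the diagnostics look. Your butterflies are probably too well mixed to reveal direction clearly. Run at least three independent chains and present each. That threshold is approximate and not widely tested, so also simulate datasets like yours with one-way and equal migration, and see whether repeated fits recover the truth. Unless both checks hold up, write, "Gene flow was high, but we could not resolve its direction or exact rate."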